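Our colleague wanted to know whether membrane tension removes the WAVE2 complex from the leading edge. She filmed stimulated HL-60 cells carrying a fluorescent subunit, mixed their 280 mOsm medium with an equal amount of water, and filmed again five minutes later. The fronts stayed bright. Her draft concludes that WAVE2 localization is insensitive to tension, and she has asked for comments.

Most reviewers would first request more movies or finer image analysis. Neither would establish that tension ever increased. Halving osmolarity can leave both tether force and polarity unchanged in these cells, and her surviving fronts suggest exactly that. The conclusion is premature.

She should repeat the experiment over a range from 140 to 70 mOsm, adding one to three volumes of water without lowering the chemoattractant concentration. For each dose, she needs static tether forces from the same cells before and about five minutes after addition. With bending rigidity constant, the fold change in apparent tension is (force after/force before)². WAVE2 should be scored at the mildest dose where that ratio dependably exceeds one.

At 70 mOsm, she can expect tension to roughly double, fronts to collapse and WAVE2 to detach. Reports from other laboratories conflict, however, so she must confirm the effective dose locally.

Before attributing any detachment to tension, she should reproduce it at normal osmolarity by stretching the substrate radially by 40%, using cells seeded on an already stretched substrate for comparison.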